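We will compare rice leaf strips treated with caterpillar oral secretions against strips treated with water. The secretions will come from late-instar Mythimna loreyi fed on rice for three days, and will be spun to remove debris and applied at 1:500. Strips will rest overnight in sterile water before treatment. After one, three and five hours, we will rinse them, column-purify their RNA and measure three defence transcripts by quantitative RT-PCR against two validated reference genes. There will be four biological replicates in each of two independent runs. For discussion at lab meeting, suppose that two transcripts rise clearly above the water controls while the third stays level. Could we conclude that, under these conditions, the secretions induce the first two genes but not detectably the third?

Because the caterpillars ate rice, their secretions could carry rice nucleic acids that our primers would recognise. For that to mimic induction, the material would have to survive the gut, a 500-fold dilution and a rinse, and then rival the transcripts extracted from the strips themselves. PCR would amplify both sources alike, so a trace would remain a trace. Carried-over nucleases or polymerase inhibitors face the same dilution and rinse, followed by the column, and any general loss of signal would also show in the reference genes.

The strips may not be completely quiet after their overnight rest, since cutting triggers defence genes too. However, the water controls were cut and rested in the same way, so the remaining wound response is present in both arms. If the secretions act partly by boosting that response, this is still an effect of the secretions under these conditions.

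Spinning will not remove every bacterium or soluble plant fragment, and rice receptors can respond to very small amounts of either. Five hours allows only a few bacterial doublings at best, so we would essentially be testing what the secretions brought with them. That would matter if we credited a molecule made by the insect, but our claim concerns the secretions as collected, of which these are normal components.

As for the third gene, it could rise slightly, peak between samples or respond after five hours. Three time points and four replicates in each of two runs give us a reasonable chance of seeing a substantial early response, and the words "not detectably" leave room for the rest. Drifting references are an unlikely explanation for the pattern, since both are validated and any drift would scale all three targets together.

Yes, we could confidently conclude that, under these conditions, the secretions induce the first two genes but not detectably the third. The experiment can go ahead as planned.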